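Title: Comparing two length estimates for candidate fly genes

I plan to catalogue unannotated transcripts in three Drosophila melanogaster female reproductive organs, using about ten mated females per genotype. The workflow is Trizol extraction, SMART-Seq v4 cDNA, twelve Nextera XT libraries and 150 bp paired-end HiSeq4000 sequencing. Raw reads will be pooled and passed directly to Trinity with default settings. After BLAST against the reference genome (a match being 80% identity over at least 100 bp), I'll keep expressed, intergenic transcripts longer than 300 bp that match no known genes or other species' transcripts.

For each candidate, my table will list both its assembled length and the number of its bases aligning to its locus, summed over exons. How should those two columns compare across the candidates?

Summing over exons removes introns from the comparison, so I would expect the columns to agree if the contigs contained only fly sequence. But nothing here trims the reads. Nextera XT commonly produces some inserts shorter than 150 bp, whose reads run into adapter. Fragments near cDNA ends can also carry roughly 25 to 30 bases of SMART oligo, plus poly(A) at the 3′ end.

Would Trinity discard these? It does not trim by default. Well-covered true sequence should usually win within a transcript, but at contig ends, especially for weakly expressed candidates, adapter may be the only available extension. The filters would not reliably help either. A contig with 270 fly bases and 50 adapter bases passes both the local BLAST criterion and the length cutoff. Strain polymorphism should usually contribute much smaller differences.

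I therefore expect assembled length to exceed aligned length for a substantial share of candidates, typically by tens of bases and sometimes by over a hundred, while clean contigs agree closely. The excess will be mostly terminal and artificial, and will lift some candidates over 300 bp. I would check the unaligned ends, trim Nextera, SMART and poly(A) sequence, reassemble, and apply the cutoff to aligned length.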